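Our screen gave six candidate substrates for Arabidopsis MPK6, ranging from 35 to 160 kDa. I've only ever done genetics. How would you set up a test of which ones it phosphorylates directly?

I'd purify all six from E. coli and test each with activated recombinant MPK6, since purified components are what show that phosphorylation is direct.

1. Express GST or MBP fusions in BL21, inducing with 0.2 mM IPTG overnight at 18 °C. Split large, insoluble candidates into overlapping pieces, keeping potential sites (serine or threonine followed by proline) with any predicted docking motif.
2. Purify His-tagged MPK6 and activate it with ATP and constitutively active MKK4 or MKK5 (the DD mutants), because it is weak alone. Requesting published plasmids saves time.
3. Mix 1 to 2 µg candidate with 100 ng MPK6 in 25 µl of 25 mM Tris pH 7.5, 10 mM MgCl2, 1 mM DTT, 50 µM ATP and 2 to 5 µCi gamma-32P ATP. After 30 minutes at 30 °C, run a gel, stain, dry and expose.
4. Include myelin basic protein as a positive control, tag alone, kinases alone, and each candidate with the MKK plus kinase-dead MPK6. Choose tags so that candidates run clear of both kinases, which can also label.
5. Map positives by mass spectrometry and confirm with alanine mutants, which you can then test by complementation in plants. If a piece with potential sites is negative, misfolding may be hiding them, so try a shorter version that keeps any docking motif before dropping it.

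Without isotope access, use ATP-gamma-S, followed by alkylation and a thiophosphate ester antibody blot. Phos-tag gels are also good, particularly for your smaller candidates.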